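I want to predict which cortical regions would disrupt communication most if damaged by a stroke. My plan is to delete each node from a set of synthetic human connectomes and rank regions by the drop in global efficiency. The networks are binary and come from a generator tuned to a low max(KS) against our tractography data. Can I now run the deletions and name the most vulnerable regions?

Your ranking depends on where hubs and shortcuts lie, which that fit has not established. Max(KS) responds mainly to short-range structure. Misplacing long edges costs less, yet moves hubs more, so you could name the wrong regions.

First calculate the fraction of real edges longer than about 90 mm that each synthetic network contains, and rank-correlate its regional degrees with the real ones. Compare both with agreement between real people at matching parcellation and density. If the generator falls short, run your deletions on the measured networks.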